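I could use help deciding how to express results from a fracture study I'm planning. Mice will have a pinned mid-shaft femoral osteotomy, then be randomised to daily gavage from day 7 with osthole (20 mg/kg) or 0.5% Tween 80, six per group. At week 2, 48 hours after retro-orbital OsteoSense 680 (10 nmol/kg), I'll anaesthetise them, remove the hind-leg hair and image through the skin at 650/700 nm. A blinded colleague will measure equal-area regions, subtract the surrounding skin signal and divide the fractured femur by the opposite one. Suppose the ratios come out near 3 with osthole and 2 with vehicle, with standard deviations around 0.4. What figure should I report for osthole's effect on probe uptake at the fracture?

The signal comes from a fluorescent bisphosphonate bound to accessible bone mineral, with most unbound probe cleared by 48 hours. Osthole itself fluoresces at much shorter wavelengths and should contribute nothing at 650/700 nm. If it had no effect, both groups would give ratios near 2, since fracture alone increases uptake.

Overlying skin and muscle absorb, scatter and add some light. However, autofluorescence is low at these wavelengths, hair is removed, skin background is subtracted, and the opposite femur normalises for dose and shared attenuation. Swelling over the fracture could alter transmission, but both groups have the same surgery. Producing this result would require about 50% more light to escape from the fractured side specifically in treated mice, implying a substantial difference in tissue cover that is unlikely at two weeks.

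The figure to report is therefore 3 divided by 2, a 1.5-fold or 50% increase in fracture-site probe uptake normalised to the opposite femur. With six mice per group and standard deviations of 0.4, the 95% confidence interval is roughly 1.2 to 1.9-fold. Both group means should be given alongside it.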